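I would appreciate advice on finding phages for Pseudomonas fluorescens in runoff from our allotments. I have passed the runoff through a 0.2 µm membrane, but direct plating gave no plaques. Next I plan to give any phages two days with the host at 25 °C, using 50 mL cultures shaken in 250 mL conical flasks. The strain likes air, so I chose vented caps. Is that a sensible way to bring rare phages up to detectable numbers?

Yes, and you can keep the vented caps. Venting costs yield when small cultures sit in membrane-bottom wells on a reservoir, where liquid can evaporate or drain away unless the wells are sealed. A flask has a solid floor, and two days of evaporation at 25 °C will barely change 50 mL. Ordinary aerated enrichment suits your case.

Combine 25 mL of filtered runoff with 25 mL of double-strength broth, bring CaCl2 to 1 mM, and add 0.5 mL of growing host. Prepare a second flask with sterile water in place of runoff to reveal anything the strain releases by itself. Shake both at about 150 rpm for your two days.

Afterwards, pellet the cells, pass the supernatants through 0.2 µm filters, and spot serial dilutions onto host lawns. Do this even if the cultures remain cloudy, since resistant cells can mask lysis. Plaques arising only from the runoff flask are your candidates, and each should be purified by three rounds of picking and replating. If none appear, collect from another spot.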